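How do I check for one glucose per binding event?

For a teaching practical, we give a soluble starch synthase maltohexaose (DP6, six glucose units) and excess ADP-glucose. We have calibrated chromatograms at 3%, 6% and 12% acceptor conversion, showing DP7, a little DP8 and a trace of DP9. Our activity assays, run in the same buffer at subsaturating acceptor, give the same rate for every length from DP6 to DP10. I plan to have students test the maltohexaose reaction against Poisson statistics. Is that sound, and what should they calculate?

Yes, your plan is sound. A Poisson baseline assumes that a chain is just as likely to be extended after gaining a glucose as before. That fails when the products cross a length where activity changes abruptly. Barley granule-bound starch synthase, for example, is roughly three times as active on DP8 as on DP7, so separate encounters can resemble repeated transfer. Your rates are flat from DP6 to DP10, which spans every chain in these samples. The assumption holds, and the ordinary calculation applies.

Have the students work through it as follows.

1. Convert each peak to a molar amount using the calibration. Subtract any longer chains already present in the maltohexaose stock.

2. Calculate conversion, x, as the moles of extended chains divided by the moles of all chains, including unused DP6.

3. Obtain the Poisson mean from the unused fraction, using m = −ln(1 − x).

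4. Predict the fraction of chains carrying j added glucoses with P(j) = exp(−m)m^j/j!.

5. Calculate the expected share of products extended at least twice, which is [x − P(1)]/x. This is close to x/2, or about 1.5%, 3% and 6% for your three samples.

6. Find the observed share by dividing DP8 plus DP9 by the sum of DP7, DP8 and DP9. Compare it with the prediction, using replicate reactions to estimate uncertainty.

If the shares agree within error, the students can report that elongation of maltohexaose is consistent with a distributive mechanism, meaning release after each addition. A reproducible excess, present even in the earliest sample, would instead suggest that some encounters add several units. Either conclusion applies to this acceptor under your assay conditions, which is all the practical sets out to test.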